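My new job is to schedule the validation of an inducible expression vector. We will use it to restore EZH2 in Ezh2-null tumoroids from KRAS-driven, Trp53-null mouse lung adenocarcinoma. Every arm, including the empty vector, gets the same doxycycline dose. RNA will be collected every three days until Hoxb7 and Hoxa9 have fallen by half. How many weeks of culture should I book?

Doxycycline can shift expression by itself, but equal dosing of the empty-vector arm covers that.

What bothers me is a stopping rule that presumes a starting state. Reversal can only be timed in genes that responded to the original loss, and the set that responds can change with how cells are grown.

Our rule needs Hox genes to be on in null tumoroids. If they're already off, no number of weeks will halve them, and I could end up rejecting a perfectly good vector.

And off is what I should expect. In this cancer model, deletion lifts Hox expression in monolayers, but not in tumoroids or tumors. Residual H3K27me3 probably keeps those promoters closed in tumoroids, while Foxp2 loses the mark and is induced.

Before booking anything long, I'll check baseline transcript levels and move the endpoint to Foxp2. I'll run one pilot time course in tumoroids, blotting for EZH2 and global H3K27me3, with a catalytically inactive EZH2 arm added. The wild-type enzyme should lower Foxp2, and the mutant should not. I'll book the main run for however long that separation takes.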